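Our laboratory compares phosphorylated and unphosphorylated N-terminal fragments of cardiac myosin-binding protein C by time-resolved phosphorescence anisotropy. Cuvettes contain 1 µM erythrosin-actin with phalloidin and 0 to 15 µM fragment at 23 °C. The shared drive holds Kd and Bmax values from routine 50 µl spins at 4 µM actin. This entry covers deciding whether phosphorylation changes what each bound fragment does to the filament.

1. **Cosediment both forms at 1 µM actin under cuvette conditions.** Use 200 µl to preserve pellet size, and span 0 to 15 µM fragment. The stored constants may hold for one form yet overstate the other's binding, perhaps twofold, which would masquerade as a weaker effect per molecule.

2. **Take v, fragments bound per protomer, from these spins only.** Correcting the old constants for depletion cannot establish that they transfer, and extra preparations repeat any bias.

3. **Overlay the old predictions.** Support for this discrepancy is sparse, so each form needs its own check and no fixed multiplier applies.

4. **Calculate θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].** This expresses the ratio of final to initial anisotropy as angular motion.

5. **Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 from actin alone.** Record θ0 − θsat and n separately to distinguish strength from approximate reach. Cooperativity requires clear improvement over a linear fit.

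6. **Measure turbidity and FRET between separately labeled filaments against a 20 mM MgCl2 positive control.** Bundling also restricts motion, and FRET can overlook loose bundles.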